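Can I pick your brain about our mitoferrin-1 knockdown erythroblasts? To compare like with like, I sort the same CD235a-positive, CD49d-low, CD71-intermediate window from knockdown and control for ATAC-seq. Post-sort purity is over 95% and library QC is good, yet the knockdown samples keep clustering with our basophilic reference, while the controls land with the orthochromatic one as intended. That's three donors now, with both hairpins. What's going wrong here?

My best bet is that the knockdown has shifted your markers, so the same window captures younger cells. When heme synthesis and iron handling are disturbed, CD71 and CD49d can both be low on immature cells, so neither confirms the other. Whether mitoferrin-1 loss does this needs checking by morphology. Purity only confirms that cells fall within the gate, and agreement across donors and hairpins argues against an off-target effect but would reproduce a gating bias.

Alternatively, the cells may be late erythroblasts whose chromatin maturation has lagged because they lack heme or iron-sulfur clusters.

Cytospin both sorted populations, stain with May-Grünwald-Giemsa, and score them blind. Rely on nuclear size and condensation, since poor hemoglobinization itself keeps cytoplasm blue. Large, open nuclei in cells that still incorporate EdU suggest an earlier stage. Small, condensed nuclei in noncycling cells favor a real accessibility defect. Meanwhile, check your existing sort files for higher forward scatter or crowding at the upper CD49d boundary, though matching CD49d would not prove matching stage.

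If staging is off, leave CD71 and CD49d out of the gating. Sort live, nucleated CD235a-positive cells, harvest controls earlier, and match by morphology before making libraries. Use Band 3 fractions only if cytospins validate them in both arms. Include basophilic and polychromatic control harvests from each donor to separate stage effects from knockdown effects.

If the knockdown yields no true orthochromatic cells on unsorted cytospins, report impaired maturation and compare at the latest shared stage, ideally with a hairpin-resistant rescue.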